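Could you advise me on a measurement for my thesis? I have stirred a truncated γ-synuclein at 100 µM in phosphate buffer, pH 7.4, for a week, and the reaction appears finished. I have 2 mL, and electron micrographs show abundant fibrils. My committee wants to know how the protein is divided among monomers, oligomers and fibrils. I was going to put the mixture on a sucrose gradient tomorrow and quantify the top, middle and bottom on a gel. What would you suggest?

Add a short spin in phosphate buffer beforehand, and take your fibril figure from that. The bottom of a gradient can hold dense oligomers as well as fibrils, so your scheme could overstate fibrils at the expense of oligomers. Micrographs establish that fibrils exist, but cannot weigh their contribution.

1. Pour your 10–50% sucrose step gradients in advance. Pipette the reaction until it is evenly suspended, without sonicating, and hold back enough for a total-protein measurement and one gradient.

2. Centrifuge a measured volume, with no sucrose, for 30 minutes at 100,000g. This is the decisive separation, because it sediments fibrils while dense oligomers can remain in the liquid.

3. Draw off the supernatant and assay it beside the reserved sample by densitometry or HPLC. Calculate s = supernatant concentration ÷ total concentration.

4. Load the supernatant without delay and centrifuge for 4 hours at 113,000g. Include separate gradients of the reserved reaction, fresh monomer and preformed fibrils.

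5. Measure all fractions by SDS-PAGE, down to the tube bottom, allowing for their volumes. Your monomer standard will usually occupy 10% sucrose or less. For the supernatant gradient, calculate m = protein in that zone ÷ all protein recovered. Treat the rest as oligomer, even at 40–50%.

6. Report fibril % = 100 × (1 − s), monomer % = 100 × s × m, and oligomer % = 100 × s × (1 − m). State gradient recovery too, since these formulas conceal losses.

7. Inspect the bottom fractions from the spun and unspun samples by negative stain. Fibrils in the former call for a longer initial spin, verified with your fibril standard. Inspect the pellet as well, and describe it simply as pelletable protein unless it is clearly fibrillar.

Tell your committee that these categories reflect sedimentation behaviour, and that small or short-lived oligomers may be counted with monomer. Most evidence for the dense species comes from one γ-synuclein variant, so your construct may make little of it. Your paired gradients and grids will show whether it does.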